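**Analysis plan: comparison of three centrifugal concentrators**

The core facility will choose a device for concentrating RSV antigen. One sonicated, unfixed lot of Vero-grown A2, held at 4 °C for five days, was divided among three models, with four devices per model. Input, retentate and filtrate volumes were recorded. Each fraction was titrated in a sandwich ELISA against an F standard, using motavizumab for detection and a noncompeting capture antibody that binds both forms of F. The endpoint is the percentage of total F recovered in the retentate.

Calculate recovery directly from the existing ELISA data, with no correction for the age or handling of the lot.

Those factors would matter if the endpoint depended on prefusion F. That form can be scarce after sonication and nearly disappears from unfixed A2 within about three days at 4 °C, so measuring it calls for gently harvested virus that is used immediately or suitably fixed while fresh. Here the endpoint is total F, and both antibodies recognize the protein before and after refolding. All devices also received the same input.

For each fraction, subtract the blank, interpolate readings within the linear range of the standard curve, and multiply by the dilution factor. Multiply that concentration by the fraction's volume to obtain the amount of F. Percentage recovery is 100 times the retentate amount divided by the input amount. Report the filtrate amount separately to distinguish leakage from other losses.

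Treat each device as one replicate. Compare the models by one-way analysis of variance, report pairwise differences with confidence intervals, and select on total F recovery.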